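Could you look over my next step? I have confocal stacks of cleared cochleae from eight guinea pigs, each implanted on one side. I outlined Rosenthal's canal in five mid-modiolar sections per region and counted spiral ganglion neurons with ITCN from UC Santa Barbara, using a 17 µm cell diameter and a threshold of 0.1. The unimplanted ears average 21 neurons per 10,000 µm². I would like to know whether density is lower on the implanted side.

Use your counts as they stand and compare the two ears within each animal. Leave out any sections shadowed by the electrode, calculate density as 10,000 × count / area in µm², and average the sections within each region. Combine the same regions on both sides, then report the mean paired difference with its confidence interval, taking the animal as the unit.

ITCN counts do need correcting when they were made at threshold 0.0, which is reportedly the fixed behaviour of the version on the official ImageJ website. That gives roughly 1.6 times the manual count. You ran the Santa Barbara version at 0.1, so this cause of inflation is absent, and your control mean sits near the expected 20 or so. Multiplying by the correction factor of 0.63 would wrongly remove over a third of your neurons.

As a routine check, have someone count a few of the same outlines from every turn blind by hand. Give the plug-in's source and threshold in your methods, and state that no correction was applied.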